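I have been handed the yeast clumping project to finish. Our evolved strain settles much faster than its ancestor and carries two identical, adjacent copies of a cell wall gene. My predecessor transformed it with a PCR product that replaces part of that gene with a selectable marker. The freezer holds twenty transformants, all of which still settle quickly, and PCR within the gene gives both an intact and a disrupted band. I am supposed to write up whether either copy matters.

Before I write "redundant," I need to know which copy each clone lost. Identical copies can yield knockouts at very unequal rates, so all twenty might spare the one that drives settling. I will pair a primer beyond the insertion site with one outside the duplication for copy one, or across the junction for copy two, and see which product changes size. If both mutants exist, I can compare them. If one is missing, I will test its upstream region with a reporter, although only disrupting that copy could prove it necessary.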